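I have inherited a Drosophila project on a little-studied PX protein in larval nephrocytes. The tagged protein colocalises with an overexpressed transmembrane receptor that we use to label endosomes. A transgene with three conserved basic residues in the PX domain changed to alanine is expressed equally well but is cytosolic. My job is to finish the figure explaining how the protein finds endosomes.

Most people would label the triple mutant "lipid-binding deficient" and stop there. I can't, because one of those residues might support a protein association. In TKS5, R42A removes detectable lipid binding with little effect on endosomal recruitment, whereas R93A leaves most lipid binding but abolishes MT1-MMP association and recruitment. An alignment won't tell me whether my residues divide up similarly.

So I need three single mutants, each tested for lipid binding and for co-immunoprecipitation with endosomal candidates, especially our marker receptor. I'll use both the full protein and the domain alone, looking for mutants that lose just one activity. Then I'll measure intensity inside segmented endosomes, keeping transgene and receptor levels comparable.

If the lipid is PI3P, I'll image the wild type during acute VPS34 inhibition, confirming depletion in fly tissue with a probe. If the receptor associates, I'll delete its cytosolic tail in cells lacking the native receptor, which could otherwise mask the effect.

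I'll claim two inputs only if these approaches agree. If the functions won't separate, the mutants show only that recruitment needs an intact domain.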